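Anyone reading an eye scan would assume that a gap visible in several planes is real. But I read that conventional optical coherence tomography registers just one polarization, which collagen can alter. Sound tissue beside the optic nerve then looks missing in every plane, until it is imaged independently of polarization.

DNA repair has a similar trap. Two stained damage markers can vanish together in certain mutants while breaks persist, possibly because their common signalling pathway is impaired. Electrophoresis of the DNA reveals the breaks. In each case, the second opinion is vulnerable wherever the first is.

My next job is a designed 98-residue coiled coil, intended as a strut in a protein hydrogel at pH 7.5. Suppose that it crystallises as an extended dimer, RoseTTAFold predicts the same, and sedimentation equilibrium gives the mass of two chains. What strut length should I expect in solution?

I too would have several opinions that could be wrong together. Crystal and prediction are my two planes, or my two markers. With a natural coiled coil, crystallisation and AlphaFold can both give a rod when the dissolved chains appear to form a short four-helix dimer of hairpins, probably because the packings are energetically close. Equilibrium sedimentation can't be my electrophoresis, because it reports mass regardless of shape.

For a designed sequence and another predictor, this is only a suspicion. I expect about 147 Å if the chains are extended, but can't yet exclude half that.

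I'll settle it by size-exclusion-coupled small-angle X-ray scattering before making gels, taking length from the distance distribution and fitting the cross-sectional radius. A true strut should show the full length and 8–9 Å. If I see around 75 Å and 10–14 Å, I'll fit a hairpin model and redesign.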